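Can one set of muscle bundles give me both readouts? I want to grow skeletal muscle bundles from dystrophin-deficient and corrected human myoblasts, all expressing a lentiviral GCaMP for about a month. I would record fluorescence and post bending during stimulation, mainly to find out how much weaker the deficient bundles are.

Grow two sets. In phospholamban-mutant heart tissues, weeks of GCaMP expression restores some force and eases several stress markers. That does not establish the same effect in skeletal muscle, but labelling everything would leave you unable to notice it.

Divide every batch of both lines into untransduced and sensor bundles, and test them at the same age with identical stimulation and bath Ca²⁺. Treat the fluorescent bundles as having received an intervention, and use them for Ca²⁺. Quote weakness as 1 − (mean deficient force / mean corrected force) from the untransduced set.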